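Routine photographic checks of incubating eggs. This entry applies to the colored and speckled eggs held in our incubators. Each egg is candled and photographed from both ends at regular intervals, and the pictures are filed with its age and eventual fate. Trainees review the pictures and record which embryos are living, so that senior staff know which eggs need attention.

1. Lay out references of matching age and known status, because normal appearance changes throughout incubation.

2. Judge chiefly the border of the bright air space at the blunt end. Record sharp and smooth as alive, blurred as not alive, and poor pictures as unreadable. Decomposition softens this border.

3. Never infer death from missing vessels. Shell markings can obscure vessels and blood rings, so the familiar poultry rule condemns living embryos.

4. Settle doubts from the pointed end, where a well-defined, uniformly dark shadow supports life. Disregard size, since decayed yolk also casts a big shadow.

5. Treat blur as inconclusive until the age when eggs that later hatched showed sharp borders. Afterward, consult earlier pictures, because infertile eggs also blur but never grow a distinct shadow.

6. Test trainees blind on known pictures outside the reference set, checking agreement and accuracy for living and dead embryos separately. Support for this approach is narrow, and beginners often disagree.

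7. Have an experienced colleague candle any egg again before disposal, because that decision cannot be reversed.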